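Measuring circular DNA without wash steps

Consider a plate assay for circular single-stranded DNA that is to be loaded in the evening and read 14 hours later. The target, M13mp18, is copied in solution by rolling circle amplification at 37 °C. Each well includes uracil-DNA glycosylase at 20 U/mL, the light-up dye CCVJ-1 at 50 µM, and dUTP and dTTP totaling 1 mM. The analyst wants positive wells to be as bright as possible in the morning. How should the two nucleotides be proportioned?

For this assay, dUTP should make up less than 2% of the pair. A suitable mixture is 10 µM dUTP with 990 µM dTTP.

Since every excised uracil offers the dye a site, a richer mixture seems the natural choice, and for approximately 100 minutes it is indeed brighter. With prolonged amplification, however, fractions below 2% move ahead. A brief daytime test therefore favors a recipe that will be inferior by morning.

To confirm the choice, set up wells at 0, 1, 10 and 100% dUTP with an unchanged total, and monitor them for 14 hours. A clear increase over the 0% well demonstrates labeling. Compare the order at one hour with the final order. Bear in mind that above 5% dUTP, complete consumption of the pool would create more sites than there is dye.

The 2% figure cannot be assumed for small circles or different dye and enzyme levels, which need their own full-length comparison. For the M13mp18 assay described here, tolerate the slow start and load the plate with 1% dUTP.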